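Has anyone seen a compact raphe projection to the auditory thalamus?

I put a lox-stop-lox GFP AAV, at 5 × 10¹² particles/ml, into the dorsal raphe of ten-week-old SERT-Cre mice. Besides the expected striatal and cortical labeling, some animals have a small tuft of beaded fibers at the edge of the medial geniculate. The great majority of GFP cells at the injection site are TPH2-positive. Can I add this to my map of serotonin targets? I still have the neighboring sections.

What stands out is that you established identity at the cell bodies, while your claim concerns a handful of distant axons. Cre-dependent AAVs can express without Cre, and serotonin neurons are outnumbered about two to one in the dorsal raphe. With your kind of vector and titer, allow for roughly 1–10% of labeled ascending axons being non-serotonergic. A few ending together could make that tuft. How often this creates false targets is unknown, so test yours directly.

Label the neighboring sections for GFP, SERT and serotonin. Image the tuft with a 63×/1.4 objective and a one Airy unit pinhole. Look for either marker running along each green fiber from plane to plane, since a single overlapping spot may be another axon crossing. Calculate colabeled GFP length over total GFP length in each mouse, and do the same in striatum and cortex.

Add the tuft only if its axons pass. Otherwise, call it unconfirmed and check that nearby GFP-negative serotonin axons stained at that depth. Inspect injected Cre-negative mice too, although they cannot identify these particular fibers.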